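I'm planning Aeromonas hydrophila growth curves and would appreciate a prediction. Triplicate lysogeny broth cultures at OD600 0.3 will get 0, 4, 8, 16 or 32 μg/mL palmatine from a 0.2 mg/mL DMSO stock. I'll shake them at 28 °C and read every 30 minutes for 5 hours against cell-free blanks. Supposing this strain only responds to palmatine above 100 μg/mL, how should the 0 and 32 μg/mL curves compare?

If the strain only responds above 100 μg/mL, palmatine itself will do nothing at 32 μg/mL. However, the amount of stock needed to reach that dose matters. A 0.2 mg/mL stock is only 200 μg/mL, so the top dose takes 160 μL per mL of final culture, which makes it 16% DMSO. The 4, 8 and 16 μg/mL cultures will contain 2%, 4% and 8% DMSO, respectively.

Bacteria such as Aeromonas generally tolerate about 1% DMSO with little effect, but growth usually slows at several percent and is severely impaired in the 10–15% range. At 16%, the solvent is over 2 M, enough to disturb membranes and protein function. Your cell-free blanks will correct for absorbance from the medium and additions, but cannot correct for an effect on growth. Adding this much stock to an existing culture will also dilute the starting OD600 from 0.3 to about 0.25.

You haven't mentioned matching the solvent across cultures, so the series is likely to give a convincing dose response caused entirely by DMSO. Bringing every culture to 16% DMSO would make the curves agree, but only because all of them would barely grow.

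Instead, prepare a stronger stock, such as 6.4 mg/mL, check that it dissolves fully, and bring every culture, including the zero, to 0.5% DMSO. Under your assumption, the 0 and 32 μg/mL curves should then overlap.

With the protocol as written, they will separate sharply. The DMSO-free zero culture should grow well, probably passing an OD600 of 1 within a few hours, while the 32 μg/mL culture should stay nearly flat or rise only slightly because of the DMSO.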